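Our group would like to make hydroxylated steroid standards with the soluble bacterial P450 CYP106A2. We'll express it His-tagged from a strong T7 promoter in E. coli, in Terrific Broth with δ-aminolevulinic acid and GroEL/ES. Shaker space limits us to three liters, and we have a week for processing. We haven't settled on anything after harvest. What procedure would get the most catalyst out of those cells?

You are asking cells to make a great deal of a protein that works only once a second component is fitted. In such systems, good soluble expression is no proof of complete assembly, because unfilled protein can stay dissolved and look identical on a gel.

Here that component is heme. If much of your P450 lacks it, a direct purification would give less catalyst than the protein yield implies, and you might miss the chance to recover the rest.

This happens with CYP152 enzymes, which can be 45–60% apoprotein even with hemin and ferrochelatase added to a regimen like yours. No cause has been established. Supplying hemin between lysis and purification takes them to about 75% occupancy, with around 1.5 times the holoenzyme. Yours belongs to another family, so spend the first few days on a small portion of the cells and freeze the remainder.

Clarify the lysate, precipitate nucleic acids with 0.1% polyethylenimine, and spin again. Purify half without treatment. Give the other half 0.02 mg hemin per mg total protein, ideally freshly dissolved in a little dilute NaOH, and recheck the pH. After 16 hours, preferably at 4 °C, centrifuge, purify on Ni-NTA and desalt. Compare heme per enzyme and total steroid-hydroxylating activity. Expect little benefit if the untreated enzyme is already well loaded, but if both measures improve, incubate the main lysate with hemin before it goes onto the column.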